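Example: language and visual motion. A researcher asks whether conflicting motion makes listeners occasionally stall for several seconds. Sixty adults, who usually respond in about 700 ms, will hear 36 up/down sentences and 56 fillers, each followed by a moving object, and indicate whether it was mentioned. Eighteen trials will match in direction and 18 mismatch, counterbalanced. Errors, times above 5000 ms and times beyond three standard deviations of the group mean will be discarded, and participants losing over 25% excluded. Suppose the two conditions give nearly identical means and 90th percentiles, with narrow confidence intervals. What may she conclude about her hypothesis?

The thing to compare is the size of the predicted stall with the size of the cutoffs. A stall of three seconds on top of a 700 ms response gives about 3700 ms, and anything much longer approaches or exceeds the 5000 ms limit. The three standard deviation rule is tighter still. With an ordinary spread of roughly 200 ms, it falls near 1300 ms, and even allowing for a few stalls inflating the spread, it would be around 2000 ms. Essentially every predicted stall would be discarded.

Unequal exclusion between conditions is often a minor bias, but here it could be the whole effect. There are 1080 trials per condition. If, for illustration, 3% of mismatching trials stalled for three seconds, that would give about 32 events and raise the raw mean by 90 ms. After trimming, the difference would be about zero, with narrow intervals. It amounts to only about half a trial per person, so the 25% participant rule would give no warning. Any stalls ending in errors would disappear too.

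The 90th percentile does not rescue the test, because it is calculated from the same trimmed data. Even before trimming, events affecting only a few percent of trials would lie beyond it and move it only slightly.

She may conclude that the retained, ordinary correct responses are about equally fast in both conditions, but she can draw no conclusion about occasional long stalls. The analysis would give this result whether or not they occur. She should return to the raw data, restore slow trials, errors and excluded participants, and compare the proportion of responses above a fixed threshold, such as 2000 ms, using a model that accounts for participants and items. Any timeouts should count as long responses. The confidence interval on that difference in stall rates is what addresses her hypothesis.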